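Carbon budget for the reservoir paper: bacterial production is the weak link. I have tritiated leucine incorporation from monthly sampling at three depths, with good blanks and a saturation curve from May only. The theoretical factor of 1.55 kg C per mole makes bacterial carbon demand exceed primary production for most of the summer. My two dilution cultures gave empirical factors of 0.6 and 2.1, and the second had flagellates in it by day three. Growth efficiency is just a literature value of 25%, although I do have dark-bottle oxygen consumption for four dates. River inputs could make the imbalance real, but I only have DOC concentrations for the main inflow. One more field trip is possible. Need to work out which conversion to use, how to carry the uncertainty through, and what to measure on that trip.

I'll use 1.55 as the central factor, with 0.6 and 2.1 as sensitivity cases. One clean culture can't justify switching, and grazing compromises the 2.1.

1. I'll replace the 25% efficiency with BP/(BP + respiration) on the four oxygen dates, recalculating for each factor. Unfiltered bottles include other respiration, so these efficiencies are minima.
2. I'll run a Monte Carlo over factor, saturation, respiratory quotient and primary production, sharing systematic errors across months, and report the probability that demand exceeds production.
3. On the trip, I'll prioritise paired leucine and filtered and whole-water respiration, then a summer saturation curve, triplicate grazer-free dilution cultures, and inflow discharge and DOC degradability.

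If community respiration also exceeds gross primary production, the imbalance is probably real whichever factor I choose.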